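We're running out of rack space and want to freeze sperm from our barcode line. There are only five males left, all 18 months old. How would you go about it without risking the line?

Outcross the males first, then collect sperm by stripping them alive, and keep them until a thawed sample has produced carriers. Eighteen months is usually workable, though yields may be lower.

1. Cross each male to young wild-type females now and raise a tank or two of carriers as insurance. Check each father's barcode by sequencing some offspring, especially if he also carries Cas9, since germline edits are inherited.

2. Rehearse the whole procedure on spare males, including thawing and fertilization. I'd use the ZIRC protocol, with E400 extender and RMMB cryoprotectant.

3. Keep your five away from females and feed them well for two to four weeks, then fast them overnight. Start with just two, so one bad session can't cost you the line.

4. Anesthetize in buffered tricaine at about 160 mg/L, and blot the vent thoroughly, because water activates sperm. Stroke the flanks gently, collect into a capillary, and expel into about 10 µL of ice-cold E400. Expect a microliter or less. Return the fish to system water immediately.

5. Check motility by activating a trace with water. Mix one part diluted sperm with three parts RMMB, aliquot 20 µL per cryovial, and freeze promptly in powdered dry ice using ZIRC's tube arrangement, which sets the cooling rate. Transfer to liquid nitrogen after 20 to 60 minutes.

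6. Keep males separate, as their arrays may differ. Repeat after three to four weeks' rest, aiming for six to ten vials each, split between two dewars.

7. Thaw one vial per batch at 38 °C for 10 to 15 seconds, fertilize fresh eggs immediately, and genotype the larvae. Even 10 to 20% fertilization is enough to recover a line.

If a male gives nothing twice, dissected testes usually yield more, but do that only once his offspring are safely growing. If nobody locally freezes sperm routinely, ask a stock center or experienced core to do it.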